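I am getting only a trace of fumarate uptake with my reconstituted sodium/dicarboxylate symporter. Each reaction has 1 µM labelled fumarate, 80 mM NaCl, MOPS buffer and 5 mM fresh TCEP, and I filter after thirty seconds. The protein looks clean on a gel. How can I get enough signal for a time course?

Most people would load more protein, but the extra protein would face the same likely inhibitor. TCEP has three carboxylates and, although larger than fumarate, can shut down a dicarboxylate transporter at millimolar levels. First compare initial rates in your present buffer with rates using no reductant, 5 mM β-mercaptoethanol and 0.5 mM TCEP. Keep final pH and cations identical, and subtract protein-free counts. Run the time course in a condition that matches the reductant-free rate. Tolerance is poorly mapped across transporters, so confirm even the lower TCEP dose.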